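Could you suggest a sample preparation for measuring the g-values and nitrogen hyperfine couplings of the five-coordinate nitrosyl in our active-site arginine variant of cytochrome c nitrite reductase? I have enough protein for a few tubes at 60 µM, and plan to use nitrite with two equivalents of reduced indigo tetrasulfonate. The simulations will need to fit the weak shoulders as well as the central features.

Most people would reduce the enzyme with nitrite present, wait half an hour and freeze. That gives a recognizable spectrum, so nothing seems wrong. Yet in one active-site variant, and possibly others, it captures only a third to a half of the available signal. Supplying an NO donor and waiting another hour brings that enzyme to roughly complete occupancy. Your shoulders need that intensity, since making up a two- to threefold loss by averaging takes four to nine times as many scans.

1. Working anaerobically at pH 7, incubate your 60 µM enzyme with 2 mM nitrite and 120 µM reduced dye for 30 minutes.
2. Add the NO donor DEANO at 30 equivalents, or 1.8 mM. Leave the sample anaerobic for a further 60 minutes, and only then freeze it. This is the change that should help your fit most.
3. Collect a spectrum at 100 K. Confirm that the amplitude scales with the square root of microwave power, so that you know it is not saturated.
4. Calibrate the double integral against 100 and 200 µM Cu-EDTA. Dividing the spin concentration by the active-site concentration gives a rough occupancy.
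5. Simulate the spectrum using the measured microwave frequency and a calibrated field. Fit the five-coordinate species first, and add a minor six-coordinate component if the residuals call for it. The treatment may shrink that component's share, so let its weight vary.

Changing reductant is a poor way to get more signal here. A large excess of hexaammineruthenium(II) converts dilute variant enzyme completely within two hours, but the oxidized ruthenium has an EPR signal that overlaps the one you want to fit. Reduced methyl viologen can take the reaction past the nitrosyl to ammonium.

Keep your dye, add DEANO at 30 minutes, and take your g-values from a tube frozen at 90 minutes.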